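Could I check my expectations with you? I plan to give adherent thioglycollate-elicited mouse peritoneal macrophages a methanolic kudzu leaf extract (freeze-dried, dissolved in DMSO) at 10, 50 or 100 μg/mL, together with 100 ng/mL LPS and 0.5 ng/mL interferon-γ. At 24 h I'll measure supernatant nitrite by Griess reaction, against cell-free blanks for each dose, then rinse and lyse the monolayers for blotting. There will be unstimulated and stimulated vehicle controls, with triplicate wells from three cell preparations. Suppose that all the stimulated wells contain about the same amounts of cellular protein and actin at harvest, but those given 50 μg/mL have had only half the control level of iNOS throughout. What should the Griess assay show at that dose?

Nitrite builds up in the medium as the nitric oxide made by iNOS oxidises, so the 24 h reading reflects enzyme output over the whole incubation. With LPS and interferon-γ, iNOS supplies nearly all of it, and half as much enzyme throughout should make roughly half as much product.

A crude extract could also lower nitrite simply by killing cells, so would that add to the drop here? Dead macrophages tend to detach or leak their contents, and substantial killing would leave less protein and actin after rinsing. Yours match across the stimulated wells, so cell loss is too small to matter. Any colour from the extract is covered by your blanks at each dose.

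The relationship needn't be exactly proportional, since arginine and cofactor supply also affect output, but enzyme amount is the best guide. At 50 μg/mL, expect clearly reduced nitrite, at roughly half the stimulated vehicle level and still well above the unstimulated wells, which should be near the detection limit.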